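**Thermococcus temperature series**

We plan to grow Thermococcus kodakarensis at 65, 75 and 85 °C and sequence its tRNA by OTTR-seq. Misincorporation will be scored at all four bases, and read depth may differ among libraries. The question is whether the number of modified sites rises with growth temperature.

Check background base by base before counting sites. G and C without known modifications often exceed 5% and test significant, probably through intrinsic error, so a flat 5% can inflate the totals.

1. Test mature tRNA positions with a beta model against their base's 75th-percentile rate. Do not count on significance alone, because deeper libraries make smaller excesses significant whether or not a site is modified.

2. At each temperature, select well-covered positions established as unmodified, away from known modifications. Tabulate by base the share that are significant and over 5%, which reveals where false calls enter.

3. Retain 5% throughout if every background is far below it. If G and C pass distinctly more often, begin with over 10% for them and over 5% for A and U, plus adjusted p < 0.05, to exclude marginal G/C signals.

4. Tally weaker significant sites separately, because they mix real and spurious calls.

Compare the three temperatures on high-confidence counts, using the same set of cutoffs for each and showing candidate counts alongside.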